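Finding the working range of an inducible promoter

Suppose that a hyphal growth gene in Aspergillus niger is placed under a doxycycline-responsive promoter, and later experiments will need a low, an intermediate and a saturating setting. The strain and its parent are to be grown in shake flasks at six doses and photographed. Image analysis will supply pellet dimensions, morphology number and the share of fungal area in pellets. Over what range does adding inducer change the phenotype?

Draw a separate dose curve for diameter, area, aspect ratio, solidity and pelleted share, each with the parent at matching doses. Keep morphology number (MN) alongside them, but do not read the range from it.

A flat MN curve can make a working promoter look unresponsive. There is an inducible A. niger mutant whose shake-flask pellets become larger and rounder with dose while MN stays put. Its falling aspect ratio raises the score, its falling solidity (how fully a pellet fills its convex outline) lowers it, and size cancels out.

Should both fall in your series, examine the edges before declaring the upper doses harmful. A workable, though unvalidated, check is to view about 20 correctly outlined pellets per strain and dose blind, trim the fringe digitally with one core-sparing setting, and remeasure solidity. Disregard the fall if the fringe looks more parental and trimming removes it. Count it as a defect if the fringe looks worse or the fall remains.

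Take the low setting from before diameter, aspect ratio and pelleted share start approaching the parent's, the intermediate one from the slope, and the saturating one from the plateau.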